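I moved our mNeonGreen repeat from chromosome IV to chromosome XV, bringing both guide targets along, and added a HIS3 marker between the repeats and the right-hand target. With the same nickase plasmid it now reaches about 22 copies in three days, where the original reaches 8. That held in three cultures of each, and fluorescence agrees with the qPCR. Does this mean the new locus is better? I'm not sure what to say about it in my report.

It means the new strain amplifies better, but you can't yet credit the locus, because you changed both the location and the construct. Three cultures each, with fluorescence supporting the qPCR, make the difference itself convincing, assuming both strains started with the same copy number.

The HIS3 insertion is a serious alternative. Moving the right-hand nick farther from the repeats may weaken its effect, and a strong nick with a weaker partner can expand an array much faster than two strong ones. If both guides were strong originally, you may have improved the pairing by accident, though that needs testing. HIS3 also adds a transcribed gene, which could alter repair. The locus could matter too, since expansion depends on nearby origins and the direction from which replication forks arrive. If you grew only the new strain without histidine, or it simply grows faster, medium and number of generations could contribute. Your dilution records and OD readings may settle that last point today.

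For the report, you could write: "The chromosome XV construct reached approximately 22 copies after three days, compared with 8 for the original chromosome IV construct (three cultures each), and fluorescence was consistent with the qPCR estimates. Because the new construct also contains HIS3 between the array and the right-hand guide target, which may change the relative effectiveness of the two nicks, the effects of location and construct design have not been separated." Show the individual cultures and starting copy numbers, and say whether they came from independent transformants.

The most useful next experiment is to insert the same HIS3 fragment at the equivalent position on chromosome IV, in the same orientation. Run all three strains in the same histidine-containing medium, with uninduced controls, and compare copies gained per generation. If the modified IV strain stays near 8, location matters. If it approaches 22, the insertion explains most of the gain, and a neutral spacer of equal length would distinguish distance from the marker itself. An intermediate result suggests that both contribute. Also run each guide alone in each strain. If HIS3 makes the right guide weaker alone while the pair gets faster, that supports unequal nicks as the explanation.

If you only need plenty of copies, use the new strain as it is, after checking that a few clones hold their copy number without the nickase plasmid.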